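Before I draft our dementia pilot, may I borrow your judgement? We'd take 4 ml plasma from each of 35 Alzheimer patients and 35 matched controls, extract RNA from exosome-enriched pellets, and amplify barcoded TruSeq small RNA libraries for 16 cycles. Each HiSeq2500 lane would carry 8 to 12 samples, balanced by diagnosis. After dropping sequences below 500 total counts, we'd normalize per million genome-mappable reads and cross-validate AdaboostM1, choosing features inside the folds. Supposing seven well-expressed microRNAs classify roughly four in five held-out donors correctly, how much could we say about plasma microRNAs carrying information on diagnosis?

If this result later proved wrong despite clean controls, I would first suspect that the classifier had learned something about the sequencing runs. To create a false diagnostic signal, though, run effects would have to track diagnosis, and your balanced lanes prevent that. They could still spoil a repeat measurement if they rivalled the differences between donors. For well-expressed microRNAs that is unlikely: counting error at 1,000 reads is roughly 3%, and resequencing variation is usually small beside variation between people. Remaking libraries adds more noise, but with mixed preparation batches that tends to lower accuracy.

Working further back, the step that neither lane balance nor cross-validation can see is blood handling. If patients' blood waited longer or was spun differently, platelet and red-cell microRNAs could distinguish the groups in every fold. Such effects can be large, but they require a systematic difference in collection, and nothing you describe suggests one. A shared collection protocol with recorded processing times should be enough for a pilot.

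I would also consider leakage from held-out donors. Your count filter ignores diagnosis, normalization is done within each sample, and features are chosen inside the folds, so there is little route for it. Just report the accuracy of that whole procedure, since the chosen seven may vary between folds.

You could therefore reasonably say that microRNAs in exosome-enriched plasma carry information about Alzheimer diagnosis in this cohort. About 56 correct out of 70 is well above chance, with a rough uncertainty range of 70 to 90%. That would justify testing a fixed panel in an independent cohort. It would not yet establish specificity against other dementias, prediction before symptoms, or whether the signal reflects brain pathology or accompaniments of illness such as medication.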